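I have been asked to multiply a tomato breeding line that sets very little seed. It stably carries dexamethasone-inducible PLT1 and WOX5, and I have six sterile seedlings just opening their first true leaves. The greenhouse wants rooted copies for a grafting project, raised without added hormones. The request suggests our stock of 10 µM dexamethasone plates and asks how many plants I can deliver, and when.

With so few leaves, I can't spend many on those plates. They would look wonderfully productive in a month, but the structures would stick at the globular stage. I need embryos that finish, even if I get fewer, so I'll induce just one patch per leaf.

I'll gel 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride. The beads need over an hour in liquid Murashige and Skoog with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8, followed by the same solution with 10 µM dexamethasone. Two hours is my guess for loading. I'll start with one on each leaf's upper face, keeping hormones and dexamethasone out of the agar.

Embryos should show around week four. Once they have cotyledons, I'll grow them without inducer, so I can estimate shoots around week eleven.

I can't promise numbers, since the evidence is only qualitative. I'll spare a few pieces for solvent-only beads and the stock plates, then calculate my own rooted plants per explant.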